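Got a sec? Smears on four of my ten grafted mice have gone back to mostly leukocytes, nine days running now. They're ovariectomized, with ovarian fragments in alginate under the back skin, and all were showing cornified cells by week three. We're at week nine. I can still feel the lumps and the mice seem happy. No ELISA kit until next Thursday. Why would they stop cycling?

Most likely the grafts have stopped making enough estrogen. Nine days is about two missed cycles, and the lumps only tell you the alginate is still there. Fragments under the skin are poorly oxygenated and lose many follicles early, so the survivors can give a few weeks of activity and then run out. Stiff gel can also stall follicle growth.

Next comes fibrotic overgrowth, or rejection if the donors aren't syngeneic. The hopeful possibility is pseudopregnancy, which smearing can trigger if the grafts have formed luteal tissue. That usually clears in 10 to 14 days.

Keep smearing daily through next Thursday, using gentle saline lavage at the vaginal opening. Freeze serum now from all ten, plus ovariectomized controls if you have them. FSH and progesterone will tell you more than estradiol, which ELISAs measure poorly in mice. High progesterone suggests pseudopregnancy, while low progesterone with high FSH means failure. Also check whether the four share a donor or gel batch.

If they're still flat at three weeks, weigh the uteri and section the grafts for H&E. A thin uterus confirms estrogen loss. Necrotic centers or no follicles call for smaller fragments next time (0.5 to 1 mm, from young donors), stalled follicles for softer gel, and a thick cellular rind for ultrapure alginate and matched donors. The fallback is a better-perfused site, such as an abdominal fat pad.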